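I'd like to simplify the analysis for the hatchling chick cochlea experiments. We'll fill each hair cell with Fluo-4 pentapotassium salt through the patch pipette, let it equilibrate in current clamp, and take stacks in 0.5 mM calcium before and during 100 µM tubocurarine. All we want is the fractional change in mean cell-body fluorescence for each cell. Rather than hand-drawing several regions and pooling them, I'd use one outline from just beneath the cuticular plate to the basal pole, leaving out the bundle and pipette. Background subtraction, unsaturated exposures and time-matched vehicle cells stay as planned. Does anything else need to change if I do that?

A single outline averages all the cell-body pixels, which is just the quantity you want. Pooling several regions approximates the same thing, with additional choices about placement and weighting.

If fluorescence falls in tubocurarine, as it might when resting transduction current is blocked, could the larger outline have manufactured the fall? Bleaching and gradual rundown would also affect the time-matched vehicle cells. The pipette holds a bright, unresponsive reservoir of dye, but it is excluded, as is the thin, mobile bundle. Because the salt form is delivered into one cell and does not readily cross membranes, there should be little signal from neighbours or dye trapped in organelles. Stacks also make modest focal shifts less troublesome than they would be in a single plane.

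In current clamp, the drug may hyperpolarise the cell and reduce calcium entry through basolateral channels as well as through the bundle. Would that undermine the measurement? It would matter for assigning the change to one entry route, but both contribute legitimately to a change in mean cell-body fluorescence, and that was equally true with several regions.

What if you see almost nothing? A change confined to the apex could be diluted by the rest of the cell, including the nucleus. That would still be a correct answer about the cell-body mean, and you are making no claim about local gradients. Continued dye loading could mask a fall, but equilibration and the vehicle cells address that. Unsubtracted background would shrink the fractional change, and clipped pixels would hide it, but both are already dealt with. Differences in loading between cells largely cancel when each is divided by its own baseline.

The simpler outline therefore introduces no new ambiguity for this purpose, and its anatomical boundaries should be easier to apply consistently than several hand-picked patches. Go ahead with one outline per cell and leave everything else as it is.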